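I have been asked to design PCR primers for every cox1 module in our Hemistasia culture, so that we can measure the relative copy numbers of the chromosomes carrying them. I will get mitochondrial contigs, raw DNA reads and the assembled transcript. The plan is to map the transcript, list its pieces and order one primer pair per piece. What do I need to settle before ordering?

The target list matters more than the primer settings. If I count every unmapped stretch as a module, I could spend weeks chasing a chromosome that does not exist. In H. phaeocysticola cox1, some apparent mini-modules fit the DNA adjoining a neighbour once A-to-I and C-to-U editing is allowed, most likely because they are that neighbour's edited end. My mapper would see only a run of mismatches and stop.

So at each gap I will orient both neighbours like the transcript and carry their alignments on into the flanking DNA. A cDNA G over a genomic A will count as agreement, as will a T over a C. I must also leave room for up to about 50 Ts from uridines added to the upstream piece. Such loose rules make accidental fits easier, so many shuffled flanks will get the same treatment.

Where a real flank stands well above the shuffles, I will treat the stretch and its neighbour as one target. The remaining stretches go into an equally tolerant search of all contigs and DNA reads, and I will order separate primers for them only when they have a unique locus and their own precursor.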